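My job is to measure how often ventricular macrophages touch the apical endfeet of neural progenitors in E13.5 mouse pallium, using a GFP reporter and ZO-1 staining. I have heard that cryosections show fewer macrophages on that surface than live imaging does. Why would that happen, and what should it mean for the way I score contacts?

The shortfall itself is real. Living embryos have almost all their intraventricular macrophages on the surface, while mounted cryosections have markedly fewer there, with some in the lumen or down on the glass. The likeliest reason is that handling knocks cells off the exposed face, although that has not been demonstrated. I cannot blame freezing alone, because unfrozen tissue stained bare and floating also has nearly empty regions.

Whatever the cause, a missing or shifted cell is a contact I cannot score. I therefore want the preparation known to stay close to life. I will fix entire embryos in 4% paraformaldehyde at 4°C overnight and make 500 µm vibratome slices in 1% agarose. Each goes, still embedded, onto a coverslip with 1 mm corner pillars, under a gentle addition of 1% agarose and another coverslip. After it solidifies, I will lift away the coverslips and stain through the gel.

I will compare native GFP counts before staining with the same fields afterwards. Where coverage is even, cells persist and ZO-1 labels clearly, I will score contacts in confocal stacks.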